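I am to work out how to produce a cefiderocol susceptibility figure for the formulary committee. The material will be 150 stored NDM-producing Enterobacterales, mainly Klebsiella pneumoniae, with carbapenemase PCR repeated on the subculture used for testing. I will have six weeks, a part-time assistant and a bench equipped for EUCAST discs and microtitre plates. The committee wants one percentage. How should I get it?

Plasmid loss in storage would be the obvious concern, but the fresh PCR will show that I am still testing NDM carriers.

What gives me pause is turning a convenient proxy into a count of yes and no. If much of a population lies close to the boundary, a slight lean in the proxy becomes a large error in the count, and adding samples doesn't remove it.

My proxy would be zone diameter. I couldn't deduce its lean, but for cefiderocol and metallo-β-lactamase-producing Enterobacterales it is known to run towards resistance. The explanation is unsettled, and probably involves borderline isolates, disc brands and the iron available in agar. The committee might reject a drug that is active against most of the collection.

Could I just resolve the area of technical uncertainty (ATU)? No, because smaller zones can also be falsely resistant, perhaps three in four of them. The evidence for that fraction is narrow, so I can't apply it as a correction. Every resistant or uncertain disc would need confirming, which could leave very little work saved.

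I'll therefore run microdilution on all 150, in iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, for 18 ± 2 hours at 35 ± 1°C. After checking the current breakpoint, I'll divide the number inhibited at ≤2 mg/L by 150 and state the method beside the percentage.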